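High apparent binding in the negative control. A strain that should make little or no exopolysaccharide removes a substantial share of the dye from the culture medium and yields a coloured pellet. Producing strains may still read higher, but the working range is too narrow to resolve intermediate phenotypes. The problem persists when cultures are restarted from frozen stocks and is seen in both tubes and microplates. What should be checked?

Check first whether the dye is precipitating without cells, since insoluble Congo red pellets just like bound dye. Incubate and centrifuge uninoculated complete medium, including all antibiotics and supplements, alongside dye in water. Read both at 490 nm before and after spinning. A red pellet or a drop in absorbance in the medium alone identifies the problem.

If that happens, omit components one at a time. Start with gentamicin if present, because this cationic antibiotic can precipitate the anionic dye. Other aminoglycosides, such as kanamycin or neomycin, may do the same. This matters especially if only the control strain is under selection. Next try calcium, magnesium and high salt. Check the pH of spent cultures too, as acidification towards pH 5 or below changes the dye's colour and solubility.

If an antibiotic is responsible, keep it in the overnights, wash the inocula, and omit it from all assay cultures and blanks. Check plasmid retention by plating endpoint cultures with and without selection. A more general fix is to grow without dye, wash the cells, and incubate equal biomass with 20 to 40 µg/mL freshly prepared Congo red in neutral, low-salt, antibiotic-free buffer for 30 to 60 minutes. Calculate binding against a cell-free blank handled identically. Simply subtracting a large precipitation background will not restore the lost range.

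If the cell-free medium stays stable, the control is probably binding dye itself. Congo red also binds amyloid fibres such as curli, other polysaccharides and damaged cells. Harvest earlier, confirm the genotype, and if possible compare a mutant lacking those other matrix components. Then run twofold dilutions of the negative and a strong producer, choosing the density that separates them best while leaving at least a third of the dye in solution. Normalise to protein if the strains clump.

Test the revised assay with known mixtures of producer and negative cells, which should give a graded response. If intermediates still overlap, measure extracted polysaccharide by phenol-sulfuric acid, or use a lectin or antibody suited to your polymer.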